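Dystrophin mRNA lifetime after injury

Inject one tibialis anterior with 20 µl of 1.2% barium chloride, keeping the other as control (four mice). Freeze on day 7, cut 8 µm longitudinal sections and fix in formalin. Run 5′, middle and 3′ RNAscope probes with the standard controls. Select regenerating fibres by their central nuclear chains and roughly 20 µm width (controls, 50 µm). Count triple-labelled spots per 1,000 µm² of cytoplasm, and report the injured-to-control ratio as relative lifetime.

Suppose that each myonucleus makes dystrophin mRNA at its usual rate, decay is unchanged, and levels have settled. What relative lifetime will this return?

At a fixed section thickness, your spots per area measure transcript concentration. At steady state, that equals output per nucleus times lifetime times nuclei per unit of cytoplasmic volume. Your ratio therefore gives lifetime only if each nucleus serves the same volume in both muscles.

That is far from true here. A 20 µm fibre has (20/50)², or 16%, of the volume per unit length of a 50 µm fibre. It would need about a sixth as many nuclei per length to cancel this, whereas regenerating fibres with central chains generally have comparable numbers or more. The standard probe controls cannot reveal this difference.

Sectioning could shift the size of the effect, since a slice through the central chain undersamples peripheral transcripts, and crowded spots may merge. Neither is likely to cancel a difference this large.

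You will get a ratio well above 1, roughly 6 if nuclei per fibre length are similar and potentially higher with dense chains, although the true relative lifetime is 1. Report it as transcript density. To estimate lifetime, count mature transcripts and myonuclei in matched three-dimensional fibre segments, then divide transcripts per nucleus by a measure of transcription per nucleus, such as nascent 5′ signal, assuming unchanged elongation. A labelled-RNA pulse-chase would test decay directly.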